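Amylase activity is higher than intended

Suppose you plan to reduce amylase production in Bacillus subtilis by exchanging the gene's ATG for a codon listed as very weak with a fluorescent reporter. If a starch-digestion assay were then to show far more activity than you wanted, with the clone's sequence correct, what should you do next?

Recalibrate on the amylase gene. Among E. coli plasmid reporters, a start codon that is silent in one gene can outdo GTG in another, even behind identical upstream DNA. Whether Bacillus behaves likewise is unproven, but begin there. Compare ATG, TTG, GTG, CAA and a TAA stop alongside your variant, using three sequenced clones each at one growth phase. Strong TAA or CAA activity hints at a second start. Keep the list for shortlisting only if it matches. Otherwise, try randomizing the start, screen on starch plates, and keep a clone whose activity you confirm in liquid culture.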